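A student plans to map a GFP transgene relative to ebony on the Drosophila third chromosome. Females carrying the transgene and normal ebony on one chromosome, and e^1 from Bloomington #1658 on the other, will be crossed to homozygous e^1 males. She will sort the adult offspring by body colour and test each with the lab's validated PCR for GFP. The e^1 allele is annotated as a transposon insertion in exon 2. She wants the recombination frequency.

Question 1. An insertion is usually genotyped by amplifying across it, so what flaw does that approach have for e^1?

Answer. In stocks #1658 and #8443, the exon 2 product is about as long as the wild-type one, so mutants are scored as normal. Results vary among labs, and anyone relying on that PCR should check it on known mutants, heterozygotes and wild type. If it fails, they can validate another assay or use e^11, whose product is about 500 bp shorter.

Question 2. Does that affect this student?

Answer. It does not. She reads ebony from adult colour, and her PCR detects only GFP. Homozygotes are dark wherever the molecular lesion lies, so no call depends on an ebony band.

Question 3. How should she get her result?

Answer. The recombinants are dark flies with GFP and normally coloured flies without it. She should set up the cross as planned, add those two classes, divide by all offspring scored and multiply by 100 to obtain the percentage recombination.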